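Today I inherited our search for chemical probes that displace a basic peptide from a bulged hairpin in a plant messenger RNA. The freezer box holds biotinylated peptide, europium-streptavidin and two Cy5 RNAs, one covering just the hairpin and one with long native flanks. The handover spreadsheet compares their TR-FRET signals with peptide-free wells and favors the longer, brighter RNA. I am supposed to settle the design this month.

Energy transfer reports that two labels are close, whatever brought them together. My basic peptide could cling to the flanking RNA, and streptavidin might add signal unrelated to the bulge. A compound that blocks the true site could leave all that light untouched, so the spreadsheet cannot settle the design.

I need bulge-deleted versions of both RNAs, with and without Cy5, an arginine-substituted peptide, with and without tag, and unlabeled wild-type partners. For each design I will divide emission at 665 nm by emission at 615 nm. I want either labeled mutant to pull that ratio toward the peptide-free value, although mutant RNA may leave a little signal. I also want competition from the wild-type partners and none from the unlabeled mutants.

If the long RNA stays bright without its bulge, I will drop it. If the short one fails too, I will test FLAG-peptide with europium anti-FLAG. That switch helps with Tat-TAR, but I cannot assume my plant pair behaves alike. Signal loss in my own controls will decide.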